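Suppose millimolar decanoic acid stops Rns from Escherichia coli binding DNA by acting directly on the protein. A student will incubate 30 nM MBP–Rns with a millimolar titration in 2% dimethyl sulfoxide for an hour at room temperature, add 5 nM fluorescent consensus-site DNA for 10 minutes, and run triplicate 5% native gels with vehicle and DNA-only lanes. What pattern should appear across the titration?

I'll compare the amounts first. At 1 mM, decanoic acid exceeds the 30 nM protein about 30,000-fold, so binding to Rns or its MBP tag cannot deplete it. Protein exceeds DNA sixfold, or threefold as dimers, which should give a clear vehicle shift if the affinity is in the tens of nanomolar or better. That excess could delay the visible response, but it would not hide strong inhibition.

Will the compound stay dissolved? The neutral acid dissolves only to a few tenths of a millimolar, but its pKa is about 4.9, so near pH 7.5 over 99% is the much more soluble decanoate. Micelles require roughly tens of millimolar or more, and an ordinary, adequately concentrated binding buffer will absorb a few millimolar of acid. Neither should dominate a low-millimolar series.

I also wonder about reversal in the gel, since a weakly bound ligand probably dissociates within seconds once it separates from the protein. However, the hour of preincubation and ten minutes with DNA establish inhibition before loading, and free DNA runs away from the protein as electrophoresis begins. There is little opportunity for new complexes to form.

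I expect a strong shifted band in the vehicle lane that fades as decanoic acid rises, with a matching increase in fast-running free DNA. At fully inhibitory concentrations, the lanes should resemble the DNA-only lane. The midpoint will be an apparent potency for these conditions, rather than the ligand's dissociation constant.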